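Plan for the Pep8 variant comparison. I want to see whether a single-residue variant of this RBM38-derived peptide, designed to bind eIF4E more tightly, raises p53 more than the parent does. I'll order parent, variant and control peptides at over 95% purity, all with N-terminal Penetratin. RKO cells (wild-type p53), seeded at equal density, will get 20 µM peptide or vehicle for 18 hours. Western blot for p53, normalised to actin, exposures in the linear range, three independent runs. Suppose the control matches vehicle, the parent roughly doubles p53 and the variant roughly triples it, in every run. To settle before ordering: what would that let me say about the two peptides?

All three peptides carry Penetratin, a cationic, membrane-active sequence that need not be inert at 20 µM. The control matching vehicle shows that the tag with an inactive cargo does not raise p53. It cannot exclude the tag cooperating with an active Pep8 sequence.

Would that change this comparison? Parent and variant have the same tag in the same position, and are given at the same concentration for the same time. Any general contribution from Penetratin is therefore shared, and the substituted residue remains the only designed difference. Even if the tag amplifies Pep8 activity, a larger response to the variant is still a consequence of that substitution. Tag dependence would matter for a claim about untagged peptides, but I am ranking the conjugates, and free Pep8 would enter cells poorly anyway. There is no need to add peptides to the order.

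The difference is also large enough to read. Threefold against twofold means about 1.5 times as much p53 with the variant, or about twice the increase over baseline. With exposures in the linear range, actin normalisation and the same ranking in three independent runs, that is credible on a western. I'll show the variant-to-parent ratio for each run and compare log-transformed values paired by run.

The result would let me say that both Penetratin-linked peptides raise p53 in RKO cells in a sequence-dependent way, and that the variant raises it about 50% higher than the parent at 20 µM and 18 hours. This is consistent with the intended tighter eIF4E binding, although the blot itself measures p53 rather than affinity. I'll order the three peptides as planned.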